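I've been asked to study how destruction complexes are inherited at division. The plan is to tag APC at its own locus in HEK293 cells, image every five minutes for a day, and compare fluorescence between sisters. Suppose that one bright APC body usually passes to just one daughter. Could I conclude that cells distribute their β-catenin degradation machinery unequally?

I would be treating a visible lump as normal machinery, in cells that also express viral genes. A viral protein can trap host proteins at their ordinary abundance, so tagging the native locus gives no protection. I might just be following the trap.

The candidate here is E1B-55k, which can concentrate APC, AXIN1, DVL2 and tankyrase in a 1–4 µm perinuclear aggregate, typically one per cell. Any single object that survives mitosis intact must go to one daughter. I could end up claiming regulated asymmetry while dispersed complexes are shared evenly. Nobody knows whether the aggregate even degrades β-catenin.

Findings are mixed across labs and engineered derivatives, so I need to examine our clone, and location won't settle it. I'll fix cells at the end of each movie, stain E1B-55k, and compare sisters separately for associated APC, other foci and diffuse signal. I'll repeat the movies with two independent siRNAs and a control, blotting at about 72 hours to verify depletion. Before saying anything about normal division, I'll require the same asymmetry in a line that has no E1B-55k.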